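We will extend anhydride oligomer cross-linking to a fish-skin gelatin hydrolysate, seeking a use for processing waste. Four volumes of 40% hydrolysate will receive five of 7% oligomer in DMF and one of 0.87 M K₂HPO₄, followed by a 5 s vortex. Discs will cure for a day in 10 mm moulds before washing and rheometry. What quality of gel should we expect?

Colleague's comment: This sends concentrated salt into a crowded protein solution with the cross-linker already on hand. Where an addition causes even fleeting precipitation, a simultaneous reaction can fix the material into rich and poor regions that bear load badly.

In the established gelatin peptide recipe, phosphate causes such a precipitate, probably by salting out, and briefly mixing everything together weakens the gel. I suspect that your hydrolysate will behave likewise, though neither it nor this order has been checked. Soft, patchy discs could lead you to dismiss a good raw material.

With the established peptides, the solid redissolves after at least 30 s of thorough mixing, so the oligomer is withheld until then. Find out whether yours recovers too. Mix 160 µL of hydrolysate with 40 µL of phosphate for at least that long. If it stays cloudy, try a more dilute hydrolysate before casting anything. If it clears completely, add 200 µL of oligomer last, vortex for 5 s and cast. Compare these with discs made as proposed, which should be softer if my suspicion is right.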